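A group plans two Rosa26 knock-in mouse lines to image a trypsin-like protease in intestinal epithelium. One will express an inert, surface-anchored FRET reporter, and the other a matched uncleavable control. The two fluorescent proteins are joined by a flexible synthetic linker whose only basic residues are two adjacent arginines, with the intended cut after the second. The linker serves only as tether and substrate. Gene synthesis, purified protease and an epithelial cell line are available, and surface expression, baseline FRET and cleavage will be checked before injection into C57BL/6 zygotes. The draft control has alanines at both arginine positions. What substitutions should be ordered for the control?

Trypsin-like proteases cut after arginine or lysine, whose positive side chain binds an aspartate at the bottom of the specificity pocket. Although the intended cut follows the second arginine, replacing only that residue would leave the first as an alternative site, and a cut there would separate the fluorophores equally well. Lysine would preserve both charge and susceptibility. Both positions must therefore lose their basic side chains, which the draft achieves, and the linker contains no other basic residue to take over.

Besides cleavability, the control then differs from the reporter by two positive charges and some side-chain bulk. In a natural protein, those changes might disturb folding, binding or signalling, but this reporter is inert and its linker is only a tether and substrate, so there is no further function to lose. Altered charge or slightly greater helical tendency could shift the average fluorophore spacing, which the planned baseline FRET measurement would show. Any effect on delivery to the membrane would likewise appear in the surface expression comparison.

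The two sequences could also meet other proteases differently. A dibasic site may be processed during secretion, although furin generally prefers another arginine four residues before the cut, and none is present. Substantial premature cleavage would in any case show as low starting FRET in the epithelial cells. Alanines can be cut by intestinal elastases, which is a residual risk, but these enzymes also accept other small residues typical of flexible linkers, so substitution at two positions would not abolish that background. Cleavage within the fluorescent proteins or anchor is shared by both constructs and is part of what a matched control should report.

Other replacements offer no decisive gain. Acidic residues would double the charge difference, while glutamine, glycine or serine would remove the same recognition site with the same loss of charge. The properties most likely to differ are already being tested before any zygotes are injected.

Order the control as drafted, with alanine at both arginine positions.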